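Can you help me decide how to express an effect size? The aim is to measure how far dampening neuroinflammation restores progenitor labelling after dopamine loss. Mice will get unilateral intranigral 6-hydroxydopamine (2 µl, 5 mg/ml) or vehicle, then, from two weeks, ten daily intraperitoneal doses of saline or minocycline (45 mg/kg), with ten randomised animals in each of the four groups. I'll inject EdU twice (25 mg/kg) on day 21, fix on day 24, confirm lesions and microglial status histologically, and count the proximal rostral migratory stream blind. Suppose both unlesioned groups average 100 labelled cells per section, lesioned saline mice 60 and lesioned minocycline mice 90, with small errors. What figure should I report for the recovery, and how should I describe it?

Your count reflects cells that made DNA on day 21, or their descendants, and that are alive and in the proximal stream three days later. It therefore combines proliferation, survival and migration. Minocycline could raise it without correcting anything, by stimulating division or slowing departure from the region. To explain your result, that would have to add 30 cells per section, or 50%. We would then expect roughly 130 to 150 cells in unlesioned treated mice, yet they remain at 100. A general drug effect of the necessary size is therefore unlikely, and the same comparison argues against drug fluorescence or altered EdU detection.

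If suppressing inflammation played no part, you could still see recovery through an action confined to injured tissue, such as sparing dopamine neurons or directly protecting stressed progenitors. Most neuronal loss after intranigral 6-hydroxydopamine has occurred by two weeks, so enough sparing to restore most of the deficit is unlikely, and your histology can confirm comparable lesions. Direct protection of progenitors is harder to exclude. It limits how firmly you can name the mechanism, but it does not alter the measured recovery.

Report that minocycline restored 75% of the lesion-induced deficit, calculated as (90 − 60)/(100 − 60). The underlying effect is 30 cells per section, which is also the lesion-by-treatment interaction, and both figures should have confidence intervals. The alternatives of 90% of control and a 50% increase are correct but answer different questions. Suitable wording would be: "Minocycline increased EdU-labelled cells in the proximal rostral migratory stream from 60% to 90% of unlesioned levels, reversing 75% of the deficit, with no effect in unlesioned mice." If microglial activation falls, add that this is consistent with recovery through reduced neuroinflammation.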